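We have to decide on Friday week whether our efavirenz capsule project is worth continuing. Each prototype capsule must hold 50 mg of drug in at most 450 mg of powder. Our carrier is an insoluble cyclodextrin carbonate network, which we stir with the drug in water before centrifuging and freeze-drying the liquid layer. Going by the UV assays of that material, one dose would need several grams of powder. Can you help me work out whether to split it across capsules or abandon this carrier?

Hold off on both, because your powder estimate rests on a loading that may be about ten times lower than you could achieve. Efavirenz is nearly insoluble in water, which probably limits entry into the network despite favouring cavity binding. Drying only the liquid also sacrifices sedimented product.

Check today that the polymer remains a filterable solid in absolute ethanol. If so, stir it at 5 mg/mL in a fully dissolved 10 mg/mL ethanolic drug solution for two days, dark and at room temperature. Filter, then dry the cake for about three days at 25 °C. Treat water and 50% ethanol controls identically, since evidence for the gain is slim and each drug needs screening.

Extract and assay the solids, and calculate L = 100 × drug mass / carrier mass. Powder per dose is then 50 × (1 + 100/L) mg, so you need L of at least 12.5%.

Accept that value only if microscopy, infrared, solid-state NMR and release distinguish the product from a simple blend of the same composition. Include in your costing that roughly 90% of the drug stays in the filtrate.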